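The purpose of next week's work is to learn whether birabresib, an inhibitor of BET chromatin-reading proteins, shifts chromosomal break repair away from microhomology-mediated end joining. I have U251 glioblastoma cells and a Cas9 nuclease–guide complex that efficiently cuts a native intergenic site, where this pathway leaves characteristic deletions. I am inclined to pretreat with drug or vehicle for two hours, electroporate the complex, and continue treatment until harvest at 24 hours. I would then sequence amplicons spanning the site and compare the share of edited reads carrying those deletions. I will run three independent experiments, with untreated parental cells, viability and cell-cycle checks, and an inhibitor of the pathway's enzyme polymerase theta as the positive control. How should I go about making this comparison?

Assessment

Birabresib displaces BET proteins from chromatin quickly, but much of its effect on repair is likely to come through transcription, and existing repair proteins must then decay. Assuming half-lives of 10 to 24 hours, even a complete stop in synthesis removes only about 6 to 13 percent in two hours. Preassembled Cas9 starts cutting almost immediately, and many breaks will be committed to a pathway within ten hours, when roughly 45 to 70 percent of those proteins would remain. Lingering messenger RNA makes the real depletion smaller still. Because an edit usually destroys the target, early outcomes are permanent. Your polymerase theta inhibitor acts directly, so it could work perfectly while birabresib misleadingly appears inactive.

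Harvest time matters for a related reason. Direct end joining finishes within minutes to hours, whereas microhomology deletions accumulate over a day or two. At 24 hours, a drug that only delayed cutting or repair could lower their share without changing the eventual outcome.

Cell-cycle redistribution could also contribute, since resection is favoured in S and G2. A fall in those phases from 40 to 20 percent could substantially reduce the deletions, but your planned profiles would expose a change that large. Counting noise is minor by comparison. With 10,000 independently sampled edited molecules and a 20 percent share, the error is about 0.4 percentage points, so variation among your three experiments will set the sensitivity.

Do these timing worries justify a different schedule? The half-lives were my assumptions, and displacing BET proteins could also affect repair directly, so the calculation cannot tell us when the drug starts working. Several days of treatment would carry a clear cost, giving arrest and selective killing more time to lower the deletion share. Your positive control will show whether enough theta-dependent deletions have formed by 24 hours to detect a decrease.

Could a drug that alters transcription distort the measurement itself? Cas9 arrives ready-made and you read junctions directly from DNA at an intergenic site, so neither nuclease nor reporter has to be expressed. Dividing by edited reads also largely allows for differences in delivery.

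Go ahead as planned, comparing the deletion share between drug and vehicle within each of the three experiments. Check total editing in the same reads, since a large drop could signal delayed repair, and state the conclusion for this exposure window. I am reasonably confident that the comparison will be sound.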